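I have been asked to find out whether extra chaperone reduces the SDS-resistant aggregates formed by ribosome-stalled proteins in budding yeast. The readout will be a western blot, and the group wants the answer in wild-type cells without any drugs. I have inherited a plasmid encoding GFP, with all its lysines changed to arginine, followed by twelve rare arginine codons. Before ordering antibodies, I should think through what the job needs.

What catches my eye is that the lysine-free carrier is GFP. Losing lysines lets a stalled chain escape Ltn1 ubiquitylation and gain Rqc2's alanine-threonine (CAT) tails, but lysine-free GFP accumulates poorly. I could get tails without visible aggregates, leaving the chaperone nothing measurable to reduce.

I need a carrier that stays abundant, so I will use an HA-tagged Protein A ZZ domain. Every lysine becomes arginine, in yeast-preferred codons, and the tag and junctions stay lysine-free. A hammerhead ribozyme and in-frame GFP follow without an intervening stop, so ribosomes stall at the cleaved end.

I will build it with and without lysines, each with and without a stop before the ribozyme. The two stop controls should give similar bands. I will clear lysates at 1,000 g for five minutes, boil in SDS and blot the stack too. Before adding chaperone, I want a slow aggregate smear above the tailed smear, with both absent in rqc2Δ.

The evidence is qualitative and does not separate carrier from stall trigger, so I will keep them together.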